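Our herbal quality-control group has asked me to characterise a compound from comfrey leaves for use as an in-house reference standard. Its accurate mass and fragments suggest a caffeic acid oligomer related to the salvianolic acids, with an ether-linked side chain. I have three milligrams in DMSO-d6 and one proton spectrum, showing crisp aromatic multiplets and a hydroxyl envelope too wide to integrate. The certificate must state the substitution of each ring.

What does the certificate depend on? Each ring pattern comes from a proton count, and this spectrum only tells me the fewest C–H protons the compound could have. Although the plant is comfrey, the chemistry is salvianolic, so an oxymethine or a ring proton near that ether could be broadened beyond detection. Crisp multiplets elsewhere do not exclude it, and neither would a blank spot in a room-temperature HSQC.

I need formula H minus observed C–H minus exchangeable H to equal zero, and I cannot use that envelope to absorb the difference. I will save the present spectrum, add a few microlitres of D2O, and reacquire. Anything that rises from the baseline gets integrated against a sharp one-proton peak and counted. This recovery is documented only sparsely, so comparing my two traces is the real test.

If carbons or cross-peaks are still absent, I will collect HSQC and HMBC at around 328 K, then change to methanol-d4 if necessary. The ring descriptions stay blank until all the atoms and couplings are explained.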